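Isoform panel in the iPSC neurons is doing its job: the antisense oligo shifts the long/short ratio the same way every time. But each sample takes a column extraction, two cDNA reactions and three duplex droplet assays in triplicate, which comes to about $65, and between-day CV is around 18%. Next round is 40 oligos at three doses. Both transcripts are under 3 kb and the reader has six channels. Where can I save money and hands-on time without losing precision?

Combine the three duplexes into one six-colour well. That replaces nine wells, and measuring both isoforms together cancels loading error. If each assay is counted independently, one-step RT-ddPCR also replaces both cDNA reactions. If you identify isoforms by which regions share a droplet, keep one SuperScript IV reaction with one gene-specific 3′ primer per transcript (hexamers break linkage), and stay below 20% positive droplets.

Start at 900 nM primers and 250 nM probes, aiming for at least 1,000 positive droplets for the rarer isoform, merging wells if needed. Expect roughly $15 to $20 per sample plus any cDNA reaction, and put your replication into culture wells.

First compare eight existing RNAs on three days. Either workflow can make long transcripts look short, and this varies between labs, so include RNA of known integrity. If clusters overlap, split the panel across two wells. Then try direct cell lysate, checking a dilution series for inhibition, with 96-well magnetic beads as the fallback.

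For the screen, keep each oligo's doses together and normalise to control oligo wells on the same plate. Include your working oligo, plus a frozen RNA pool to track drift.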